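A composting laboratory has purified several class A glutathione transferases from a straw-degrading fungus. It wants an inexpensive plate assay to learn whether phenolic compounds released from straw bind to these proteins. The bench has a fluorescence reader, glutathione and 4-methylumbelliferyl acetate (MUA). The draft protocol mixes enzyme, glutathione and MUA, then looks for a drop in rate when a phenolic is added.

Including glutathione in every well could erase the signal you need. Fungal class A enzymes can turn over MUA unaided, and glutathione speeds up some while silencing others. This is known from few fungi, so establish the pattern for yours first.

Set up 200 µL wells containing 30 mM Tris-HCl (pH 8.0), 200 µM MUA and 2 µM protein, at both zero and 5 mm-equivalent working strength, meaning a final 5 mM, glutathione. Follow emission at 460 nm, exciting at 355 nm, each minute for an hour. Because glutathione also attacks the ester, compare each initial slope with a protein-free well of matching composition. A clear excess in either mixture counts as activity. Without glutathione, expect only a few to a few tens of micromolar product, and use a mock purification to exclude host esterase.

Then test the phenolics with glutathione left out, varying substrate (S) up to 500 µM and phenolic (I) up to 10 mM. Compare competitive inhibition, v = Vmax·S/[Km(1 + I/Ki) + S], with noncompetitive inhibition, v = Vmax·S/[(1 + I/Ki)(Km + S)]. Add each phenolic to product standards too, since quenching can imitate binding.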